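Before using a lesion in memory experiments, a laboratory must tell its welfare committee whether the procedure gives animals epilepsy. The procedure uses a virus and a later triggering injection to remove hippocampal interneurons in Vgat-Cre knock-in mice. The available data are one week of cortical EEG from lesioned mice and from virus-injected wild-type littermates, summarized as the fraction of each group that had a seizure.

Consider how that fraction arises. If seizures occur independently at r per day, the probability of observing any in T days is 1 − exp(−rT). In lesioned mice, r = b + a, where b is the operated carrier's background and a is the lesion's contribution.

Setting a = 0 and b = 0.1 already makes about half the mice positive within a week. Backgrounds that large can occur in injected, implanted Vgat-FlpO heterozygotes without ablation, although the evidence is narrow and this Cre line needs its own measurement. Wild-type littermates cannot supply b, because they lack the insertion.

It follows that b must come from carriers. Because the fraction saturates, the outcome should also be frequency. Randomize identically operated carriers to the trigger or saline. Following a fortnight's recovery, measure b by continuous video-EEG for at least a week, and longer if seizures are rare or clustered. Treat, record four more weeks, and calculate weekly

a = mean(after − before) in lesioned carriers − mean(after − before) in control carriers.

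Until then, tell the committee that seizures occur but cannot be attributed specifically to the lesion.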